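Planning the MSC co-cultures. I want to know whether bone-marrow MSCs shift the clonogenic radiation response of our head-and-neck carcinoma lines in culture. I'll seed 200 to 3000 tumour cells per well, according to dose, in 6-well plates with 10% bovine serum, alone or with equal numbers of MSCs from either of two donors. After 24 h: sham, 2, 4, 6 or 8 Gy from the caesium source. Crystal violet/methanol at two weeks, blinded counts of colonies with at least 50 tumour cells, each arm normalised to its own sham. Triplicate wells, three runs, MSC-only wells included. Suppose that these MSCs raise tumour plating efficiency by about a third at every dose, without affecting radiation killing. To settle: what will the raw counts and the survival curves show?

The comparison depends on whether the MSC benefit is the same in the irradiated wells as in the sham used to normalise them. Because you seed at one to one, MSC numbers rise from 200 to 3000 with dose, and those MSCs are irradiated too. A feeder effect that grew with density would therefore fail to cancel and could look like protection. Your supposition, however, fixes the gain at a third at every dose, so it does cancel. In the real experiment, unirradiated wells at a couple of MSC densities would check that.

The co-cultures also contain extra cells that take up crystal violet. MSC colonies counted as tumour would add an error that normalisation wouldn't remove. However, MSCs usually form diffuse, fibroblastic patches that are easy to tell from compact carcinoma colonies, and your MSC-only wells show what to exclude. Merging of the extra tumour colonies is also unlikely to matter, since going from roughly 60 to 80 in a well should leave them countable.

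Raw counts will be about a third higher with MSCs at every dose, including sham, while the normalised survival curves will overlap. For illustration, 200 unirradiated cells might give 60 colonies alone and 80 with MSCs, for plating efficiencies of 30% and 40%. If survival at 8 Gy is 2%, then 3000 cells will give 18 and 24 colonies. Dividing each by the number seeded and its own plating efficiency returns 0.02 in both arms.

On a logarithmic plot, colonies per cell seeded will form parallel curves about 0.12 log units apart, and normalising will remove that gap. Both donors should give the same alpha and beta as tumour cells alone, within scatter, and a dose-modifying factor of about 1. You would correctly conclude that these MSCs improve colony formation without shifting the radiation response, so report the plating efficiencies alongside the curves.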